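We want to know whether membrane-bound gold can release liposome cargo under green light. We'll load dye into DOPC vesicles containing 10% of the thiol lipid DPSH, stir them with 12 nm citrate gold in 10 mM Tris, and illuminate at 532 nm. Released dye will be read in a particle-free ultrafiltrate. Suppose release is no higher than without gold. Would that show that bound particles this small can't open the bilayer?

Most people would ask about gold quenching the fluorescence, but you remove the particles before reading it. My concern is that the interpretation treats things that have been mixed as things that have been joined. Objects of like charge avoid one another in a weak electrolyte, and even a very favourable bond can't form across the gap.

Here the phosphate of DPSH puts the vesicles at roughly −35 mV, and citrate gold is negative too. You would be illuminating particles adrift in the buffer, and might abandon membrane-bound gold without ever having tested it.

A thiol lipid doesn't dependably anchor citrate gold unless you first give this membrane a positive charge. Reformulate with DOPC, cationic DOTAP and DPSH at about 65:25:10 by mass, and check the zeta potential with the dye loaded. Add 100 µL of vesicles at 3 mg/mL to 220 µL of stirring colloid, about 1 mM in gold atoms, and leave it stirring for two hours. Use that same formulation for the gold-free control. Before illuminating, confirm that light scattering shows a larger Z-average and no free-gold peak.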